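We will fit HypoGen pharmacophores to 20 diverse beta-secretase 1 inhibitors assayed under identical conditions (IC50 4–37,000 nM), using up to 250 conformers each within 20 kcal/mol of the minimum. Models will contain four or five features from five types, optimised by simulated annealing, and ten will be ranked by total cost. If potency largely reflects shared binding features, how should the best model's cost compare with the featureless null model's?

I'll start with how much error there is to explain. The potencies span almost four log units, so a reasonably even spread has a standard deviation of roughly 1.2 logs. The null model predicts the mean for every compound. With the usual threefold uncertainty, about 0.48 logs, each compound misses by around 2.5 uncertainty units, giving a rough excess error cost of 60–90 across twenty compounds. A good pharmacophore with residuals of 0.4–0.5 logs would cut that to roughly 10.

Could the complexity penalty consume that saving? The null pays none, whereas a pharmacophore typically pays around 15–17 for configuration and a little for feature weights. Flexible inhibitors and five feature types could push this higher, so I would check it, but it would need to roughly triple to erase the advantage.

I also wonder whether 250 conformers within a generous 20 kcal/mol window allow chance fits, or miss the bound shapes of the floppiest inhibitors. Either could affect which geometry wins. However, if shared features really drive potency, a few poorly represented compounds should only narrow the gap, and chance fitting would not reverse it. Scrambling the activities would show how much of the gap comes from fitting freedom.

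I therefore expect the best model's total cost to be well below the null cost, by a rough 40–60 bits depending on the spread of activities, and much closer to the fixed cost of an ideal fit. That would support a real relationship between features and potency, without establishing a unique binding geometry.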